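Dear student,

When two substances give the same reading, we usually see only the one we were hoping for. Consider leaves engineered to make the drug precursor taxadiene. Adding an upstream enzyme raises a native compound that emerges from the chromatography column at nearly the same moment and shares taxadiene's main ions. The peak grows just as predicted, although the yield need not have changed. That brings me to your plan.

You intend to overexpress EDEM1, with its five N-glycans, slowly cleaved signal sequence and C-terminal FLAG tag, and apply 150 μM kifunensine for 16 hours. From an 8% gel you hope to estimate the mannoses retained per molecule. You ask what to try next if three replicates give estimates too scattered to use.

More replicates would refine a number that still comes from migration alone, and averaging never removes a second contribution caused by the treatment. Your drug corresponds to the upstream enzyme, and your shift to the growing peak. Mannose could supply 0.8–3.2 kDa, while an uncut signal sequence could supply about 2–4. Dividing the whole shift by 162 Da would count any extra peptide as sugar.

Indeed, EDEM1 treated this way remains slower than its control after its N-glycans are gone. The evidence is qualitative and delayed cleavage is only a candidate cause, but mannose alone is insufficient.

The plant chemist can separate two compounds, whereas your two additions may sit on one molecule. So denature both lysates, digest half of each completely with PNGase F, and run all four samples with the digests adjacent. Subtract the remaining gap from the original one, and replicate that difference as your rough estimate of retained mannose.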